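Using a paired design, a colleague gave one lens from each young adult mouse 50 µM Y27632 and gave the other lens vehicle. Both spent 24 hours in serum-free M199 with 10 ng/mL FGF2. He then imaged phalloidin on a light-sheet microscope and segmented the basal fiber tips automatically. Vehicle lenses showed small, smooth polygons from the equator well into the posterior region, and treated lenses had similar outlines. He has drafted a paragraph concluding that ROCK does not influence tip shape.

The smooth outlines behind the equator in the vehicle lenses are the warning sign. Only the youngest fibers should have plain hexagonal bases, while slightly older ones normally send lamellipodia posteriorly. Their absence, together with small tips, points to excess FGF2. Although 10 ng/mL is a tenth of an explant differentiation dose, it falls within the 5–25 ng/mL range that suppresses protrusions and compresses packing. Pairing cannot correct this, because both lenses received it.

Before concluding anything, he should image freshly fixed lenses and confirm that his microscope and segmentation detect lamellipodia. He should then rerun the pairs at 1 ng/mL FGF2, comparing vehicle and fresh lenses at equal distances from the fulcrum. That concentration has only modest, mostly visual support, so a persistent mismatch calls for comparing 0, 0.5, 1 and 5 ng/mL with his own batch.

Y27632 should stay at 50 µM, as 100 µM makes fibers abnormal. He can verify that it acted by looking in optical sections for shortened fibers and nuclei displaced toward the apical ends.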